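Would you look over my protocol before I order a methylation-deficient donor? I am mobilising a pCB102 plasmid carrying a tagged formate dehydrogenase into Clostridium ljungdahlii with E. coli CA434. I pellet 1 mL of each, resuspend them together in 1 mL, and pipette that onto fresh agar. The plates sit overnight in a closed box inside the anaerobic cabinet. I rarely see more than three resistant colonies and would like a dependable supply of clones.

Hold off on the order, because Dam and Dcm status appears to have little effect in this organism. Your likelier obstacle is the millilitre of liquid on fresh agar, where cells probably cannot stay together long enough to mate.

Start with the plates. Stand rich 1.5% agar without antibiotics upside down, unsealed, at 37 °C for a day or two, then equilibrate it in the cabinet.

Next, put forty times the cells into a tenth of the volume, since you can expect only around two transconjugants per million recipients. Pellet 40 mL of Clostridium at OD600 0.2–0.3 and 40 mL of donor at 0.2–0.5, wash the donor anaerobically, and spread both in about 100 µL total. Leave the box out, so the film dries completely over 12–20 hours at 37 °C. Harvest into 2–3 mL and select within 1.5% low-melting agarose for up to a week.

Support for drying is limited, so compare transconjugants per recipient on fresh and dried agar, using one divided mixture, before fixing your routine.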